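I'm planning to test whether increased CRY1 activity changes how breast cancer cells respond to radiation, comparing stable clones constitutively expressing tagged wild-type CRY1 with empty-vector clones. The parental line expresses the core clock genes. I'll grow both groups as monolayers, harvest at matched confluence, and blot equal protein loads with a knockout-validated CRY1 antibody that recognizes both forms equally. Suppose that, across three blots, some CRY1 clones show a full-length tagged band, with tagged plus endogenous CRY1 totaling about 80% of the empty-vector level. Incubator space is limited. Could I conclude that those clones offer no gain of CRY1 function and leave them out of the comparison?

Reading gain of function from a blot works when a transgene adds protein to a steady endogenous pool, so that more activity shows up as a higher total. Your antibody and matched harvests deal with unequal detection and density effects, and three blots make a one-off loading error unlikely. So take the 80% as a fair measurement, though one that may be hard to distinguish from 100%.

The difficulty is that endogenous CRY1 isn't an independent, steady pool. CRY1 represses CLOCK–BMAL1, which drives transcription of CRY1 itself and of the PER genes. A functional transgene should therefore turn down the endogenous gene, and lower PER levels can also leave CRY1 less protected from degradation. The total could change little even though much of it now comes from a promoter outside the feedback loop. Since your line expresses the core clock genes, you can't assume that loop is inactive.

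Timing matters too. If the cells cycle, control CRY1 rises and falls, while constitutive expression can fill in the trough when repression would normally lift. A medium change can partly synchronize a culture, so you could be comparing your clones with controls near their peak. In an unsynchronized culture, the blot averages over phases and hides the same difference. Many breast cancer lines cycle weakly, but transcriptional feedback doesn't require a robust rhythm.

These clones could still be ineffective, through low expression or interference from the tag, but total abundance can't separate that from active repression. A small qPCR experiment on PER2, NR1D1 and DBP, sampled across a day after synchronization, would test it more directly. Lowered or flattened expression relative to several empty-vector clones would support added CRY1 activity.

So no, dropping them on this blot risks discarding clones with a real gain of function. Freeze them to free the incubator, and choose which to irradiate by target-gene repression.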